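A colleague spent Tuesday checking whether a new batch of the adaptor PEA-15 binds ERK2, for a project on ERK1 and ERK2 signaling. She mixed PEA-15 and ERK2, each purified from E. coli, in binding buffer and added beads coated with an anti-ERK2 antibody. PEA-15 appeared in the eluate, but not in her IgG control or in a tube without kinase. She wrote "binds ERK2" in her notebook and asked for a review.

Her reading is sound. In mammalian lysate, an antibody that seems ERK2-specific on Westerns might also precipitate native ERK1, whose partners would be mistaken for those of ERK2. That setting would warrant an ERK1 blot and a pulldown from ERK2-knockout cells. Her tubes, however, held two proteins purified from bacteria, so there was no ERK1 to capture. The IgG and kinase-free controls already cover sticking to the beads or antibody. She can keep the conclusion, confirm it with her usual repeat and use the batch.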